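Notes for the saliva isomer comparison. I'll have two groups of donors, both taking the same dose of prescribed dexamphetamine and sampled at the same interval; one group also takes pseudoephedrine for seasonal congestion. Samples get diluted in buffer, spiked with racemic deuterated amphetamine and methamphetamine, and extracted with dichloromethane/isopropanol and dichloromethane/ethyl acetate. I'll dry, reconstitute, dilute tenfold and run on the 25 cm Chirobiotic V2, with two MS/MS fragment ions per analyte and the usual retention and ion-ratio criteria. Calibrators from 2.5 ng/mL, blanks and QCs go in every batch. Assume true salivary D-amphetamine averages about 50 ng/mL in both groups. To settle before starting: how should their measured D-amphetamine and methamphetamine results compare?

Starting in the donor, I expect dexamphetamine to remain D-amphetamine, and neither it nor pseudoephedrine is meaningfully metabolised to methamphetamine. During extraction some amphetamine stays behind, and some free base may evaporate on drying, but the deuterated standard is already present and shares those losses.

Pseudoephedrine will follow it into the extract, at roughly hundreds to a thousand ng/mL of saliva. Could it mimic methamphetamine? Its protonated mass is 166 and its water-loss ion is 148, against 150 for methamphetamine and 136 for amphetamine. A heavy-isotope form of the water-loss ion reaches 150, but at under 1% abundance, and it would still have to match both retention and fragment ratio. The known conversion to methamphetamine involves derivatisation and a hot GC inlet, neither of which I use.

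Could it suppress ionisation? That requires co-elution, and after tenfold dilution the load is modest. The matching deuterated enantiomer should correct what remains, and 50 ng/mL is twenty times my lowest calibrator.

I expect both groups to measure about 50 ng/mL D-amphetamine, with no systematic difference from pseudoephedrine, and neither to have reportable D- or L-methamphetamine. I can proceed as planned.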